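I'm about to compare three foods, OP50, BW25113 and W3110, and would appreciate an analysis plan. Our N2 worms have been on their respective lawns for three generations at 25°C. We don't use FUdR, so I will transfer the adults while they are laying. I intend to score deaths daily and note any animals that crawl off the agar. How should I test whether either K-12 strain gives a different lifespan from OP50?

The main decision is to name the generalized Wilcoxon test as primary now. Under your conditions, food mostly changes mortality during roughly the first ten days of adulthood. Expect more early losses on OP50, with its survivors living as long as the rest or slightly longer. The customary logrank test suits a constant ratio of death rates, and here it can overlook a difference of about 15% in the mean.

1. Run all three foods together in each independent trial, aiming for at least five trials. Record food, trial, day and status for every worm, coding deaths as 1 and censored animals as 0.

2. Make a table pairing each K-12 strain with OP50. Load R's survival package and run `survdiff(Surv(day, dead) ~ food + strata(trial), data = pair, rho = 1)`. This weights deaths by the pooled fraction still surviving, which emphasizes the period when diet acts. Adjust the two p-values, for example by Holm's method.

3. Repeat with `rho = 0` and report those logrank results too. Never choose between the tests by their p-values, since logrank is the better test for proportional or late effects.

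4. Report each difference in Kaplan-Meier mean lifespan with a confidence interval, and each food's age at 75% mortality. Use the interval to say how large an effect remains plausible. Neither a nonsignificant logrank test nor an overall hazard ratio can tell you that.

5. Calculate daily mortality as −ln(1 − deaths/number at risk), average it across trials, and plot it against age on a log scale. Parallel lines mean proportional hazards, while an initial gap that closes means an early effect. Check that the pattern repeats in individual trials, because the expectation rests on one laboratory's work.

If an early benefit holds up, conclude that the food reduces early mortality. That alone does not show that the worms age more slowly.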